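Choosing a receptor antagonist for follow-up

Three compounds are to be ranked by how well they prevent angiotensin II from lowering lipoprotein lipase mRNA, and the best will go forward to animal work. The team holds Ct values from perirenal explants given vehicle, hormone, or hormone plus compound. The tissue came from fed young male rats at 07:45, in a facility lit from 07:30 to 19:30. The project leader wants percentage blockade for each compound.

Most analysts would go straight to dividing each compound's rescue by the drop caused by hormone alone. Here that denominator may be almost zero, and the ranking would reflect noise. Fat excised around lights-on responds poorly despite normal feeding, probably for lack of phospholipase C β4, so even a useless compound can leave expression at vehicle levels.

First check that hormone alone clearly lowered the transcript. If it did not, repeat the experiment with collection starting at 13:30, six hours into the light period, and with uninterrupted access to food. Allocate each rat's tissue to vehicle, 1 µM angiotensin II, each compound alone and each combination for 12-24 hours.

Calculate fold change F as 2^(−ΔΔCt) relative to that rat's vehicle. Once suppression is clear, and provided the compounds alone have little effect, percentage blockade is 100 × (F for the combination − F for hormone) / (1 − F for hormone).

Because the responsive period is only roughly mapped, verify it with hormone alone at 07:30 and 13:30 before spending more compound.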